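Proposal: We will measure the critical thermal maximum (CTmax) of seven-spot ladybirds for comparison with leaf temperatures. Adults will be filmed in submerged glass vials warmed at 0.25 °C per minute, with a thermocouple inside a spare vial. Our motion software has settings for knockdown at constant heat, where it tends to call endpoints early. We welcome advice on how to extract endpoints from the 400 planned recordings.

Review: Lag between bath and vial is the obvious concern, but your thermocouple reads the temperature inside.

I would think harder about taking a detector tuned under steady conditions into changing ones. Any search for a final event can fail in two ways. Missing faint events brings the answer forward, while a single spurious event afterwards pushes it back. When the background changes, so can the error that wins.

Here the faint events are leg twitches, and the spurious ones are bubbles, debris and flicker. With flies, a noise threshold from constant heat can overestimate CTmax on a ramp even though it scores static knockdown far too early, probably because false detections after coma outweigh missed twitches. That evidence comes from one rig, so for ladybirds it is only a suspicion. If it holds, you would overstate their safety margin on hot leaves while believing your estimate cautious.

Please establish the direction of bias for the ramp itself. Film dead ladybirds through the whole temperature range, and set the noise threshold from those recordings. Sum activity in bins of about 15 seconds, subtract the threshold, and set negative values to zero. Plot activity against temperature, and watch the video wherever an endpoint falls well after the collapse. Finally, score a subset by eye and calculate automated minus manual values before comparing any CTmax with a leaf temperature.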